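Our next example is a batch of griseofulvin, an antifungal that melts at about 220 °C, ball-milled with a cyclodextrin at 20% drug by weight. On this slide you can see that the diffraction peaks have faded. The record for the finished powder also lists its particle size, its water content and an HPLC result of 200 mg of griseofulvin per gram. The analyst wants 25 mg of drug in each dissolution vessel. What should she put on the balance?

You may remember that a mill can degrade low-melting, delicate compounds, and that faded peaks won't warn you when it happens. In those cases, the recipe overstates the dose. But look at this record. The finished powder contains 200 mg per gram, exactly the 20% that went in, so this high-melting drug has come through intact. She can go straight ahead with the nominal loading. Divide 25 mg by 0.20, weigh 125 mg per vessel, and express release against 25 mg. She has no reason to change her process.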